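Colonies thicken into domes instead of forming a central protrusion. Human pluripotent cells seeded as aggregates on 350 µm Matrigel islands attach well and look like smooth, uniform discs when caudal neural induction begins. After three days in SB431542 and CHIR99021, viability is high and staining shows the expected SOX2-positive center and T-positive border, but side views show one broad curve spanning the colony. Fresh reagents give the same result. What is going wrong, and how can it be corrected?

The likeliest cause is that the colonies contain too many cells when induction begins. Smooth, uniform discs suggest that the islands are already full, and full islands usually form domes. A narrow protrusion seems to depend on a mechanical difference between the center and the border, which crowding may upset. Correct SOX2 and T domains, high viability and no improvement with fresh reagents all suggest that the induction itself is working. Crowded colonies usually pattern normally too, so the staining cannot tell you that the density was right.

The causes to address, in order, are these:

- The colonies are confluent. Seed fewer cells or shorten the growth period, starting SB431542 and CHIR99021 when most islands are at least about half covered but still show bare matrix, often the afternoon after the day of seeding. Avoid going much sparser, since fewer cells tend to give shorter protrusions.
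- The aggregates are too large. Big clumps can leave stacked cells even after spreading, so break them into smaller, even fragments and rinse off the excess after attachment.
- Confinement or adhesion is wrong. Check that islands really measure 350 µm and that colonies develop sharp, anchored edges. Keep Matrigel cold during coating to obtain a thin film, and try another lot if the edges spread or retract.
- Contractility is suppressed. If Y-27632 is used for seeding, remove it within about 24 hours and before induction.

The best coverage needs checking for your line. The quickest test is one plate seeded at a quarter, half and the full usual density, with induction started at roughly 50%, 70% and 90% coverage alongside your usual full discs. Fix a spare coverslip from each condition at induction and take confocal stacks with DAPI and phalloidin. Domes from full islands, together with protrusions from partly covered ones on day 3, would confirm crowding. Record the coverage and nuclei per island that work and use those as the starting criteria in future.

If every density gives domes, follow some to day 4 or 5 in case they are slow, then try CHIR about 1 µM either side of the current dose to shift the balance between center and border, ideally alongside a line known to protrude. Use a spacer when mounting, since a compressed protrusion can pass for a dome.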